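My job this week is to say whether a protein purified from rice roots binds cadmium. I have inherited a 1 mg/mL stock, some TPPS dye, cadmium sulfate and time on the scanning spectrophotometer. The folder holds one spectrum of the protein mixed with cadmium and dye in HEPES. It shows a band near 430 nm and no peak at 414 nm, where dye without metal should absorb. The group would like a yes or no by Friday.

It is tempting to answer no, but that scan is inconclusive. The cadmium complex sits at 432 nm, just 18 nm from free TPPS. Proteins can bind the free dye, probably through its sulfonates, and shift it into that gap. My protein could have stripped out the metal and then held on to the dye. Using more would probably hide the release further. What I need is SDS to keep dye and protein apart.

1. I will make the reagent to give final concentrations of 50 mM HEPES–NaOH at pH 8.0, 2 µM TPPS and 6 µM cadmium sulfate. When the 432 nm band has developed, I will add SDS to 0.1%.

2. The recipe has only a thin record, so I will measure the interference myself. That takes four cadmium-free scans: dye alone, dye with protein, dye with SDS, and dye with both. Starting from 0.1%, I will settle on the least SDS that keeps the maximum at 414 nm at my highest protein load.

3. I will dilute my stock twentyfold into the assay, giving 0.05 mg/mL, and scan from 400 to 450 nm. Compared with a matching blank without protein, I am looking for a rise at 414 nm together with a fall at 432 nm.

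4. Lysozyme at 0.1 mg/mL will serve as my nonbinder. I will also add EDTA both with and without the rice protein. EDTA alone only proves that the reagent responds. I need to see 414 nm appear with my protein in the cuvette before trusting a negative.

5. I will book isothermal titration calorimetry without dye or detergent to confirm either outcome. I cannot assume that the protein stays folded in SDS. Weak or slow binding could also go unseen, and the spare cadmium could fill scarce sites without freeing any dye.

Friday's answer will be qualitative, and provisional until the calorimetry is done.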